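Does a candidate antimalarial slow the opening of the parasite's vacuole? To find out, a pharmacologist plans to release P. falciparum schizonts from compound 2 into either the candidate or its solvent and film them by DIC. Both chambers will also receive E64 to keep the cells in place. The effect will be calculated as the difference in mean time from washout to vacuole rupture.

Let T₀ be the mean time in solvent and T₁ the mean with the candidate. The desired effect is T₁ − T₀. E64 can slow vacuole rupture as well as prevent host rupture, adding delays D₀ and D₁. The planned subtraction therefore gives (T₁ − T₀) + (D₁ − D₀).

This equals the desired effect only if the delays match. D₀ can be about as large as T₀ itself, and if the candidate acts through E64's target, D₁ may be much smaller. A real effect could then nearly vanish.

It follows that T₀ and T₁ must be measured without E64. Match the compound 2 holds, wash into 37°C medium with candidate or solvent, and film from a fixed time within about 4.5 minutes. Adjust the window from a 30-minute E64-free pilot. Keep already ruptured cells as upper bounds, and report the fraction that never ruptures.

The delay is not seen everywhere, and masking has limited support. Test it in a separate E64 arm: across independent experiments, the effect with E64 minus the effect without estimates D₁ − D₀.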